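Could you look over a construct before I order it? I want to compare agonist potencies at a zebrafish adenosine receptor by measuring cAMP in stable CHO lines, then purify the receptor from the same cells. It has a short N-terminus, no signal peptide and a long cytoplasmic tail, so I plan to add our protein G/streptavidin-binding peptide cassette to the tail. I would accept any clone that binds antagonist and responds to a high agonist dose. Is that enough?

Those checks would miss lost potency. In stable HEK293 lines, human A2A with that cassette on its tail binds antagonist tightly and reaches a comparable cAMP maximum, yet needs about 20 to 30 times more agonist than with the cassette at the N-terminus. Whether your fish receptor does this in CHO cells isn't established, so try the N-terminus first and test it. Run full agonist curves beside untagged receptor at similar surface expression, because receptor number affects potency. Reject the construct if its curve moves to higher concentrations by more than repeats and clones vary.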